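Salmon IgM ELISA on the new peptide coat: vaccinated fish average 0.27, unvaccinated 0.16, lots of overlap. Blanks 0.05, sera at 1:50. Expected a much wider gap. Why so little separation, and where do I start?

My first suspect is too little accessible peptide, since short peptides often bind plastic poorly or lose their epitope when they do. Sticky salmon IgM at 1:50 probably narrows the gap further. The other candidates are weak detection, or fish that barely responded to this peptide.

Start with one plate, titrating vaccinated and unvaccinated pools from 1:25 to 1:800 on your current coat, a 10 µg/mL peptide coat, blocked uncoated wells, and whole vaccine antigen. Incubate sera overnight at 4 °C, and coat a few wells directly with diluted salmon serum to check detection.

If those serum-coated wells are weak, titrate or replace the anti-IgM and conjugate first. If whole antigen separates the groups but neither peptide coat does, try biotinylated peptide with a spacer on streptavidin, or a conjugate on a carrier absent from the vaccine. Should the coat be a mixture, test its peptides singly, because pooling dilutes the useful one. If uncoated wells also read near 0.16, try 5% skim milk with Tween in the blocker and diluent, plus extra washes.

If even whole antigen fails, check sampling time, since antibodies often take 500 or more degree days to develop well. If only the peptide keeps failing, the fish probably don't recognize it, and I'd use whole antigen.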